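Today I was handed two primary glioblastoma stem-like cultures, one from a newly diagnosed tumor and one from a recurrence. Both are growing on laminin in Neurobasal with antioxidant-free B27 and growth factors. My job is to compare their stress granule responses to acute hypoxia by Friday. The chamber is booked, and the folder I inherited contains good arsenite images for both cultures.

Above all, I must get the cells into pyruvate-free medium about an hour beforehand. I will rinse them and use high-glucose DMEM with glutamine, leaving out serum. Neurobasal brings its own sodium pyruvate, about 0.23 mM, whichever B27 we buy. That could silence both cultures and make them look alike. The arsenite pictures only reassure me about the stain.

I cannot assume that a finding with so narrow a base holds for our cells. Each culture therefore gets a pilot in growth medium, the replacement, and the replacement with 1 mM pyruvate, both in air and under hypoxia. The last medium lets me distinguish losing pyruvate from losing supplements.

At the chamber, I will take off half the medium and purge for ten minutes with 95% nitrogen and 5% CO2, aiming below 1% oxygen. I will start with an hour overall and have fixative ready when I open it. Provided the air controls stay negative, I will compare triplicates for the percentage of cells with TIAR/G3BP2 foci and the foci per positive cell.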